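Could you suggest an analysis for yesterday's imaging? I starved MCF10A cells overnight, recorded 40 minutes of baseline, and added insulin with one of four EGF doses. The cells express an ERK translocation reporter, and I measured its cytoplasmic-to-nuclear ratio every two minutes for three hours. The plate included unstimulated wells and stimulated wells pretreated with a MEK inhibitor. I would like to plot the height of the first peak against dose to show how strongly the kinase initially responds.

Go ahead and score the first peak. An early peak would mislead if you were inferring Akt activity from a FOXO1-based reporter. Under this stimulation, that sensor rises briefly even with Akt blocked and becomes specific only after about an hour. Your cells carry an ERK reporter, which is specific from the outset in these conditions. Discarding the first hour would throw away the response you want.

1. For each cell, take the median ratio over the 40 baseline minutes.
2. Choose one interval that contains the first peak at every dose, such as 0-60 minutes.
3. Calculate amplitude as the maximum ratio in that interval minus the baseline, leaving out dividing cells and tracking errors.
4. Process the control wells identically. Cells given the MEK inhibitor should score near or below unstimulated cells.
5. Plot each well's median amplitude against EGF dose, and repeat on independent days.

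If the highest doses give the same amplitude, consider reporter saturation before concluding that ERK itself has reached its maximum.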